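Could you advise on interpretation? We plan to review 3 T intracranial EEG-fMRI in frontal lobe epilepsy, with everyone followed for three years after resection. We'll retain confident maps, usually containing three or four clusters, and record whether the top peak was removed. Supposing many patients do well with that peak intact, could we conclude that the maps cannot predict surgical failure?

Short-lived remission would be most reviewers' worry, but three years is reasonable protection against that. I'd look instead at how many kinds of patient share one label, because an effect confined to some fades when averaged over all. A carbon monoxide drug, for instance, can work in mice without measurably raising the gas in tissue, probably because the assay also counts a large natural pool.

Your signal may lie in patients with no cluster removed, obscured by those who lose a weaker cluster and often do well. You could therefore dismiss maps that carry a real warning.

Before concluding anything, split the spared group. Only maps with no significant cluster resected should suggest failure. Compare them with peak-resected maps by Fisher's exact test, and call partial matches indeterminate. Not every lab finds this difference, so check whether putting the partial cases back lowers your negative predictive value.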